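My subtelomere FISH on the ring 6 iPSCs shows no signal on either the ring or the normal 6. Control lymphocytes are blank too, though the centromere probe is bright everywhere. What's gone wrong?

The subtelomere probe or its detection has most likely failed. A ring can lack the target, but the normal 6 and control lymphocytes should light up, so this run says nothing about your ring yet. Centromere probes bind large repeat arrays and stay bright under conditions that lose a single-copy signal.

These are the causes I'd consider, likeliest first:

- The probe may be degraded, overdiluted or in the wrong buffer. Check its expiry and preparation, then use a fresh, well-mixed vial at the recommended concentration. A biotin or digoxigenin label also needs its detection step.
- The wash may be too stringent. Typical conditions are 0.4x SSC at 72°C for 2 minutes, then 2x SSC with 0.05% Tween 20 at room temperature for 30 seconds. Measure the temperature inside the jar.
- Hybridisation may be inefficient. Unless your supplier specifies otherwise, denature at 75°C for 2 to 5 minutes and hybridise overnight at 37°C, sealed and humidified. Add a brief pepsin treatment if cytoplasm covers the spreads.
- The imaging may be missing faint spots. Confirm that the filter matches the fluorophore, and try a longer manual exposure through several focal planes under oil.

Check the imaging on your existing slides first, as that takes minutes. Then use control lymphocytes to run the old probe, a fresh vial and a proven single-copy probe in the same colour side by side. If only the old probe fails, replace it. If all three fail, work on the washes and denaturation. If only the proven probe works, contact the supplier.

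Save your iPSC slides until the controls show clear signals on both homologues. When you repeat, score the ring only in metaphases where the normal 6 is positive, and test both 6p and 6q. If FISH remains troublesome, a SNP array can map terminal losses, though you'll still need metaphases to confirm that the ring is present.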